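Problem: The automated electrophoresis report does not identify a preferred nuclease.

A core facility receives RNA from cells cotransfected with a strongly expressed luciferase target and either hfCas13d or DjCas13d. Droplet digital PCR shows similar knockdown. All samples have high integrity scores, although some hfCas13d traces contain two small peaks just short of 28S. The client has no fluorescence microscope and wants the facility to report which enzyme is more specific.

The small peaks occur only with a CasRx derivative, and the other enzyme is a different ortholog. That matters because cutting 28S may be a family preference. DjCas13d can spare rRNA yet dysregulate hundreds of genes, so rejecting hfCas13d over these peaks could reverse the correct choice. High integrity scores clear neither enzyme, and a fall in Cas13 protein is no dependable substitute.

**Remedy:** Compare the loss of a reporter that no guide targets. Its mRNA can replace fluorescence as the readout.

1. Have the client put both enzymes, with a common tag, into one backbone that also expresses mCherry.
2. Request three or four transfections per enzyme for each of two guides, one non-targeting and one against the most abundant intended target. Keep spacers identical between enzymes, but use their respective direct repeats.
3. Harvest at 48 hours and remove plasmid with DNase. Quantify mCherry and target transcripts from equal RNA inputs, including controls without reverse transcriptase.
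4. Correct for background. For each enzyme, report retention as mCherry copies with the targeting guide divided by copies with its non-targeting guide.
5. Recommend the enzyme closest to full retention at comparable knockdown. Assess the difference with the enzyme-by-guide term of a two-way ANOVA.

**If expression may differ:** Blot the tag in non-targeting samples. Equal protein can require about 3.5-fold less hfCas13d plasmid than DjCas13d plasmid. Unless the worse enzyme is already less abundant, lower its dose, make up the mass with filler DNA and rerun.

**If results tie or the decision is critical:** Sequence triplicates against enzyme-matched controls. Total the genes rising or falling at least 1.4-fold with adjusted p below 0.1. This captures secondary responses along with cleavage.

**Cautions:** hfCas13d is the likely winner, but can lose some reporter. Support comes from few cell lines and targets, with sequencing agreement established only for overexpressed transcripts. Low-abundance targets may be uninformative, and viral delivery remains untested.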